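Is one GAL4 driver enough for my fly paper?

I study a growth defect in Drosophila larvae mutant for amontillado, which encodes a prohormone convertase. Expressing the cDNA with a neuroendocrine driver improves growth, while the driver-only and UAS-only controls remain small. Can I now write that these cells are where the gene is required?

Your enzyme travels through the secretory pathway, so it might work beyond the cells expressing it. In C. elegans, convertases sometimes rescue from tissues with no detectable substrate expression. Gut can rival neurons in insulin-dependent dauer formation, although support is slim. Other worm phenotypes rescue only from specific neurons, and the disagreement between labs is unexplained, so check directly in flies.

Add gut, muscle and other neuronal drivers, each with matched mutant controls. Then knock down the endogenous gene tissue by tissue. Base "required" on that removal, since rescue establishes only sufficiency.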